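A hasty reader, seeing sugar reduce the carbon dioxide released from soil organic matter, would say that decomposition had slowed. Yet gross ammonium production can climb at the same time. Microbes may simply be respiring the sugar while mining the soil for nitrogen. A treatment can change how a process shows itself, as well as how far it proceeds. We ask users of our behaviour core to bear this in mind with requests like the following.

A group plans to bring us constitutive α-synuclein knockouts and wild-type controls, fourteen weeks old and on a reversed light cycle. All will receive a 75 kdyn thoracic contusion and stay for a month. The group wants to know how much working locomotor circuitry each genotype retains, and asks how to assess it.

Any walking test shows circuitry only when that circuitry is driven, so a change in drive can pass for a change in survival. Steps are the equivalent of the soil's gas. In these knockouts, probably because dopamine drive is weak, Basso Mouse Scale scores can fall two points short despite better axon sparing and normal activity, understating what remains.

Book paired sessions on days 7 and 14. We score both genotypes drug-free, give 1 mg/kg of the D1/D5 agonist SKF-81297 intraperitoneally to bypass dopamine release, and rescore blind at 15 minutes. We also record ten minutes of movement with and without drug. A passing gain restricted to knockouts, without general stimulation, suggests preserved but idle circuits.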